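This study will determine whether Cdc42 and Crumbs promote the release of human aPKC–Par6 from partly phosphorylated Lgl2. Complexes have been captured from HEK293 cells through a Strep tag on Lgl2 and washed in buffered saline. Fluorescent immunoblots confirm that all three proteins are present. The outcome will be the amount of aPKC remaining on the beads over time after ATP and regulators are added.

The primary comparison will be ATP versus ATP plus regulators on ADP-preloaded beads. Washing can empty the kinase pocket, allowing ATP to bypass slow ADP departure and conceal regulation.

Beads in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂ will receive 10 µM ADP or no nucleotide, with no later washes. Loading will be extended until ATP-only release levels off. Each set will receive buffer, 100 µM ATP, regulators, or both, with a fixed ADP:ATP ratio in loaded ATP reactions. The regulators, tested singly and together, will be 1.4 µM constitutively active Cdc42 with 100 µM GTPγS, and 100 µM Crumbs C-terminal peptide.

We will sample for 15 minutes at 16 °C, normalize aPKC to Lgl2 and time zero, and fit F(t) = P + (1 − P)exp(−kt) for the rate constant k and resistant fraction P.

Release that is suppressed by loading and restored by regulators will support regulated, ATP-dependent disassembly. Accelerated exchange will remain an inference pending direct ADP dissociation measurements. Missing partners will be investigated only if loading is ineffective.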